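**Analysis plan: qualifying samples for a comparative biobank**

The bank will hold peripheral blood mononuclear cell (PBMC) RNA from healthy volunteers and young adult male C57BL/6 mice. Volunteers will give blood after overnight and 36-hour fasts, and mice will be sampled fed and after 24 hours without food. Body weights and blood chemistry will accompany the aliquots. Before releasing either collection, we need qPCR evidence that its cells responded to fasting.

**Marker selection.** Each species will have its own acceptance panel, the decision that most affects the outcome. Mouse samples should show decreases in Srebf1, Insig1 and Scd1, reflecting repression of the SREBP-1 pathway as insulin declines. Human samples should show increases in the PPARα targets PLIN2, CPT1A and SLC25A20. Applying the human criterion throughout could disqualify sound mouse material, in which Plin2 decreases and the other two show no clear induction.

**Pilot.** The supporting evidence is narrow and results elsewhere are mixed, so we will first check these directions locally. The pilot will also estimate effect sizes and establish that fed expression is high enough to reveal a decrease. Additional markers will be validated in PBMCs of the relevant species, since liver responses may differ and human markers may be undetectable in mice. Any change of sex, strain, diet or fasting duration will require revalidation.

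**Collection.** Fed mice will be bled two hours after lights-on, because a partly fasted baseline could conceal repression. Fasted blood will come from the same animals at that hour about a week later.

**Calculation.** We will apply these formulas to each mouse:

- ΔCt = target Ct − mean reference Ct
- ΔΔCt = fasted ΔCt − fed ΔCt
- Fold change = 2^(−ΔΔCt)

For volunteers, the overnight sample will serve as baseline. Mouse fold changes should lie below one across the group, although animals starting low may decline less.

**Acceptance.** Mice should independently show reduced glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss. With those signs and a falling panel, we will release the collection regardless of Cpt1a or Plin2. If the panel is unchanged despite those signs, we will investigate baseline feeding, detection limits and cell composition.

**Interpretation.** Release notes will explain that species differences may partly reflect fasting stage, and that bulk RNA cannot distinguish regulation within cells from population shifts.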